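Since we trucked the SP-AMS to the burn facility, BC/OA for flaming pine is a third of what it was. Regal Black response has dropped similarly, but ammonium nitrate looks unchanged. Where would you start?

Start with the overlap between the laser and particle beam, which probably shifted in transit. Unchanged nitrate largely clears the ionizer and detector. Check these in order:

- Misalignment is likeliest. With steady 300 nm Regal Black and a CPC, walk the laser position to maximize signal per particle. Leave the lens until last, and recheck nitrate if you move it.
- Laser power or mode may have degraded. Compare the camera image with a pre-move one, which is the quickest discriminator. If it is dim or no longer a single round spot, retune the cavity.
- Dirty optics are next if power stays low. Clean or replace them following Aerodyne's procedure.

Then recalibrate with Regal Black. Rescale the affected burns only provisionally, since coated BC focuses differently.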